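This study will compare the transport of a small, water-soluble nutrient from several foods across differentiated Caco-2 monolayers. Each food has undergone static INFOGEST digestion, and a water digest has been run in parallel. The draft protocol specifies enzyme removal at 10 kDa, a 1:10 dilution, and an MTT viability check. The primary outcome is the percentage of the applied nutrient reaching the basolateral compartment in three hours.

We will substitute 3 kDa filtration and verify nutrient recovery, because 10 kDa filtrates can make monolayers leaky at 1:10 without lowering MTT, exaggerating transport. Transepithelial electrical resistance (TEER) will be normalized as 100 × (treated after / treated before) / (medium control after / medium control before). Only conditions reaching 80% of control for both TEER and viability will be analyzed, and failures will be repeated more dilute. The finer filtrate is generally tolerated at 1:10, whereas 1:5 depends on the food. Because findings vary among laboratories, every digest will first be piloted for three hours.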